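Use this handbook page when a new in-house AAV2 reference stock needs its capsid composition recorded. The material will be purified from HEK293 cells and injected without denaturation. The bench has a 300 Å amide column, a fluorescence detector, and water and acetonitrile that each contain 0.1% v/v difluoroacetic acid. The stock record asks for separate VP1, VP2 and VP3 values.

Habit says to separate intact proteins at 60 °C, but doing so partly merges VP1 with VP2 and counts some of the former as the latter. The peaks look repeatable while VP1:VP2 is roughly halved, and their ranking can flip.

1. Equilibrate the column at 25 °C, because this gives nearly baseline separation of the pair. Even 45 °C depresses the ratio by around a quarter.
2. Inject 1 μg undiluted and elute with a shallow, falling acetonitrile gradient, which gives closely related proteins room to separate.
3. Monitor emission at 348 nm with excitation at 280 nm, since the proteins fluoresce without a label.
4. Integrate VP3, the small following peak, VP1 and VP2, in that order. The small peak, tentatively a modified VP3, belongs in the total.
5. Report 60 × area / four-peak total, because a capsid has 60 subunits. Mark uncalibrated values as apparent.
6. Confirm the ranking by intact mass spectrometry, which retains it even when peaks overlap.
7. Read the logged oven temperature before signing the record. If the run was hot, repeat it at 25 °C.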